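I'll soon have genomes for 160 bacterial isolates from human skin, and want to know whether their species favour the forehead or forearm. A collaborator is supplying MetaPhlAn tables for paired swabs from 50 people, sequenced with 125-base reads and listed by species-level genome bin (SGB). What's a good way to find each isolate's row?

Best answer: You need to reproduce somebody else's classification. A substitute method that uses other evidence can steadily choose a different category, even from an identical list.

Here the tempting substitute is nearest whole-genome match, while the rows come from marker detection. For gut bacteria these sometimes conflict over entire bins, with the database held constant. I'd suspect the same on skin, where it would give you false absences or another species' site preference.

Get your collaborator's exact version, database and settings. Assign provisional SGBs with FastANI against that release (over 94% identity and 30% aligned fraction are gut-derived starting values). Then simulate 125-base reads at tenfold coverage from all 160 genomes, separately, and feed them to MetaPhlAn. When a bin consistently comes back under another SGB, use that row. Decide split bins per isolate, and let the profiler place genomes that miss the cutoffs, leaving out only those neither method assigns.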